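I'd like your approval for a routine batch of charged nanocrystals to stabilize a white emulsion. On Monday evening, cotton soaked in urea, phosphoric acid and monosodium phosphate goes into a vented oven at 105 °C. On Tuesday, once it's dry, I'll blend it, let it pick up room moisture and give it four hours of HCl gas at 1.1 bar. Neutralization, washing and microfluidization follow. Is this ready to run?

Look at what tells you to move on from the oven. Dryness reports on the solvent alone. An ingredient that must decompose before it can leave may linger far longer, and when purification comes last, that ingredient meets every reagent in between.

On Tuesday your cotton will probably still hold more than half its urea. It may look perfect, but you would end the day with nothing fit for a white emulsion. HCl gas turns an unwashed, incomplete cure black within moments at room temperature, and your later wash cannot undo it. Residual urea or its decomposition products seem to be the cause.

Please move the hydrolysis to Friday, with the cure ending around Thursday. Note the starting dry solids, without water of hydration, and plot the batch's mass as a fraction of that figure. It should approach one minus urea's share of those solids, plus a little retained ammonia. Take the batch out when the curve has nearly flattened, usually after two to three days, and accept a lightly browned surface. Gas a pinch before loading the reactor, and return the batch to the oven if the pinch goes black.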